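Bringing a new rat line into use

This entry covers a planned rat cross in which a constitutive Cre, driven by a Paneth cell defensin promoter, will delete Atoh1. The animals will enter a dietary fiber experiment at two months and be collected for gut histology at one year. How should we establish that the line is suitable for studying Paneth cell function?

Count every secretory lineage in both small intestine and colon at one year. In mice, deleting Atoh1 with Defa4-Cre removes Paneth cells, but the loss extends with age to all small intestinal secretory cells and spares colonic specification. In this rat, that progression is a risk to test.

1. Keep Cre-negative littermates on the same diets until the endpoint, since a check at enrollment cannot reveal later losses.
2. Sample the two regions separately, because a normal colon does not vouch for the small intestine.
3. Stain for lysozyme and with Alcian blue/PAS. Lysozyme confirms Paneth cell ablation, but alone it would miss goblet cell loss.
4. Count enteroendocrine and tuft cells, because normal goblet cells do not establish that all the other lineages remain.
5. Read controls alongside mutants. Additional losses confined to mutants show a broader phenotype, whereas equal losses suggest a shared condition or failed staining.
6. Name the model for the cells that are missing, since these set the scope of the claim. If only Paneth cells are lost, approve it as Paneth-specific. Otherwise, report each depleted lineage and region.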